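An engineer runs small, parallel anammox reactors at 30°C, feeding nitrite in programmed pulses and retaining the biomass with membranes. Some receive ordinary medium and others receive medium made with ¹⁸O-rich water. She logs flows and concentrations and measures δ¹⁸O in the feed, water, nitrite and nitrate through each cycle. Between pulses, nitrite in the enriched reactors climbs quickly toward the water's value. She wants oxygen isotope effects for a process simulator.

Begin with what changes the nitrite's δ¹⁸O, written x. Feeding adds nitrite, oxidation and reduction remove it selectively, and exchange replaces its oxygen with water oxygen. To a good approximation,

dx/dt = q(δfeed − x) + aεoxidation + bεreduction + kG,

where G = δwater + εeq − x. The rates q, a and b are the feed, oxidation and reduction fluxes divided by the nitrite inventory, and positive effects are normal. Set εeq to its abiotic value, about 12‰ here. Let k be a measured cell-free rate plus a fitted biological contribution.

Suppose the model misses an amount Δk of exchange. To match the same observations, the fit must compensate:

aΔεoxidation + bΔεreduction ≈ ΔkG.

Fresh nitrite lies much further from equilibrium in enriched water, so G is larger there, and so is the error. The curves can nevertheless match well.

Nitrate draws two oxygens from nitrite and one from water, giving

δnew ≈ ⅔x + ⅓δwater − E, with E = ⅔εoxidation + ⅓εwater,

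where εwater belongs to water incorporation. Misjudging the nitrite being oxidised by 3‰ therefore shifts E by 2‰. Even this well-constrained combination can be biased.

True effects are independent of δwater, whereas these errors vary with it. Forcing one solution on two extreme waters would blend the errors and erase that distinction. She should therefore distribute each biomass batch across about four waters, such as unlabelled, +25, +55 and +110‰, with three runs each. She should fit every run separately, plot all parameters including E against δwater, and pool only in the absence of trends.

If slopes appear, she should scan fixed, common values of k and refit. Throughout, effects should be free to take either sign, and posteriors should be checked against priors.

Surviving slopes count as model uncertainty. A natural-abundance simulator can take the near-natural estimates and test the full spread. Enriched runs, with their large G, best constrain k, which needs reassessment at other biomass densities.

This argument shows how drift can arise. It does not confirm the cause in real cultures or establish that unlabelled runs are unbiased.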